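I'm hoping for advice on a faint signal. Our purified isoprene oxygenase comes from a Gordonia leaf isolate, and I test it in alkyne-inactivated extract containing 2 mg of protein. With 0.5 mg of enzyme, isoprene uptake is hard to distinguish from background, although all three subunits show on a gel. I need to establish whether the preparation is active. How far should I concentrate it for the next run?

Dilute it instead. Your present ratio, 0.25 mg per mg of extract protein, can already suppress turnover enough to conceal good enzyme. The likely, though unproven, reason is that spare oxygenase captures scarce coupling protein, leaving fewer complete complexes. Hold the extract at 2 mg and begin with one tenth of that mass, 0.2 mg, alongside 0.05, 0.1 and 0.4 mg, because the best dose may vary between batches. Subtract the rate of inactivated extract alone, then divide by the enzyme mass wherever uptake grows in proportion to dose.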